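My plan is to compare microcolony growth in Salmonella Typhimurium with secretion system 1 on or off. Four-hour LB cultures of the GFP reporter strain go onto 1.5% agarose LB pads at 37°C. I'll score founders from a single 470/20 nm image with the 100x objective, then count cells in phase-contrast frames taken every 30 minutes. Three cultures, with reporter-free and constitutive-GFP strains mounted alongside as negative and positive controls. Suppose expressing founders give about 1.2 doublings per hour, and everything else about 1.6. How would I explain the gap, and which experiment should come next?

Blue excitation can stress bacteria, and GFP-containing cells might suffer more. However, every founder gets just one exposure, phase-contrast illumination is mild and shared, and the constitutive-GFP control matches the reporter-free strain at 1.6 doublings per hour. Neither light nor GFP explains the gap.

The best explanation is the cost of expressing secretion system 1 and its co-regulated genes, which slows growth by 25% and lengthens doubling from about 38 to 50 minutes. Next I'll delete the major effector and translocon genes in the reporter strain and repeat the comparison alongside its parent. If making those proteins contributes to the burden, GFP-positive founders should move towards 1.6.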